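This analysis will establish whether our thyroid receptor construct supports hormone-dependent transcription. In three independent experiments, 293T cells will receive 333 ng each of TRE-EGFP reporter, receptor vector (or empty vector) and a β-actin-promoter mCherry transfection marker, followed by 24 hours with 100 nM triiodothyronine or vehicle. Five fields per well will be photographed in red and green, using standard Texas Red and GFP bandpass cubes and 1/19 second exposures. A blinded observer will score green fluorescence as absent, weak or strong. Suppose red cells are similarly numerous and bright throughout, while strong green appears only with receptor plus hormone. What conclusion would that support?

The thyroid receptor binds the response element and, when occupied by T3, recruits coactivators that drive EGFP transcription. The mCherry plasmid has a constitutive promoter and enters largely the same cells, so red fluorescence reports delivery and general expression. Similar numbers and brightness of red cells therefore mean that differences in green are not explained by better transfection, better survival or a general rise in expression.

Red signal leaking into the green channel is not a plausible explanation either. A GFP bandpass cube passes very little mCherry emission, and any leak would appear equally in all four conditions. The fixed exposure and blinded scoring make the images comparable, and three categories are enough to distinguish strong fluorescence from weak or absent.

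The remaining conditions identify what the response requires. The lack of strong green with empty vector plus T3 shows that endogenous receptors cannot account for it, while its absence with receptor plus vehicle shows that the receptor needs added hormone. Fields will be summarised within each well, and the three independent experiments will be treated as the replicates.

If the pattern recurs in all three, we will conclude that the construct produces a functional receptor that supports T3-dependent transcription from the TRE reporter in 293T cells. The result will be reported as a qualitative activation at 100 nM T3, with the distribution of scores shown for each condition.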